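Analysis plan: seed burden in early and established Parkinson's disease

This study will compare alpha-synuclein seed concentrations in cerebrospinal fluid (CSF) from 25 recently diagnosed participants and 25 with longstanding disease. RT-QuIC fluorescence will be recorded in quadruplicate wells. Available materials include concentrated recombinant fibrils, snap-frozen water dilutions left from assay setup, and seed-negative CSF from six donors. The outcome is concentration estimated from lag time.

**Calibration.** Every plate will carry standards newly diluted from single-use concentrate into negative CSF. The leftover water dilutions will be excluded, because freezing in water can increase seeding speed and bias participant estimates downward. The effect is strongest in dilute material, appears after one cycle and grows by five, while CSF dilutions seem stable.

**Handling check.** Since support for this effect is limited to recombinant seeds under few conditions, we will test complete series in both diluents after zero, one and five cycles. Three independent runs will include replicates and unseeded wells.

**Donor effects.** Whether CSF enhances or inhibits amplification varies by laboratory. Each negative donor's fluid and a water control will receive the same spike to establish direction and variability. Runs will be lengthened to capture delayed wells.

**Estimation.** A blinded reader will record the last baseline time point. We will fit lag = a − b × log10(concentration) within the linear range and invert it for unknowns. Participant values will be labelled approximate, and group differences interpreted alongside donor variability and red cell counts.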